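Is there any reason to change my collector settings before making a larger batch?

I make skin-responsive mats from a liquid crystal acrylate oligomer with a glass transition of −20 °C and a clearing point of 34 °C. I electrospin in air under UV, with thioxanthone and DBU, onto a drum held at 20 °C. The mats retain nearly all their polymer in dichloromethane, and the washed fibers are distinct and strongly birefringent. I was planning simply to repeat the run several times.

Keep your settings. Warming a collector to about 50 °C can help when soft fibers cure so slowly in air that they fuse, lose alignment or wash away. Your washed mats show that gelation is already fast enough. Your oligomer also clears at 34 °C, so a drum that warm could erase its order before the network formed. Stay at 20 °C, check that the UV lamp does not heat the surface over successive runs, and inspect a washed piece of each mat as usual.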